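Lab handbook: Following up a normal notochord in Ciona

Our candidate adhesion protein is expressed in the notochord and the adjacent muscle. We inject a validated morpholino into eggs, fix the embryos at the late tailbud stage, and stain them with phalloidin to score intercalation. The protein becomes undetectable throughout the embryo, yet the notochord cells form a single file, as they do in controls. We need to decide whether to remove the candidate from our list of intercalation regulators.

Keep the candidate until you have tested mosaics. Contacts compete during intercalation, and the winner can depend on relative adhesion. Egg injection depletes every cell and may preserve that balance, however many embryos you score.

1. **Deplete only some cells.** Inject the same morpholino with a lineage tracer into single blastomeres, targeting notochord precursors in some embryos and muscle precursors in others. Confirm depletion by staining. Keeping the reagent constant lets you isolate the effect of its distribution.
2. **Map each rearranging group and its neighbors.** Image before and during intercalation, recording which cells carry tracer. Include the muscle, because a protein can act at a group's boundary without appearing at the remodeling junction.
3. **Classify groups by the position of depleted cells.** Separate those losing contact, those gaining it, and those surrounding the group, then distinguish one from both members of each pair. This step matters most, because pooling lets unaffected classes bury a sensitive one.
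4. **Score once controls have finished.** This avoids counting ordinary intermediates as failures. Record old junction retained, stalled at a four-way vertex, completed, or abnormally sorted. Divide defective groups by groups scored within each class.
5. **Compare with both unmixed conditions.** Use undepleted groups in the same embryos and groups from injected eggs. Defects concentrated in mixed groups suggest sensitivity to differences between neighbors.
6. **Check the sensitive positions.** Agreement with the protein's localization, and with mosaics of any known binding partner, strengthens the interpretation.

Until then, record that intercalation finishes after uniform depletion and that a role for differences between neighbors is untested. Normal results across well-sampled classes justify dropping the candidate. A defect shows that an imposed imbalance disrupts intercalation, without proving that a natural one drives it. The balance explanation is inferred from limited work in the fly retina, so step 5 is your check that it applies here.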